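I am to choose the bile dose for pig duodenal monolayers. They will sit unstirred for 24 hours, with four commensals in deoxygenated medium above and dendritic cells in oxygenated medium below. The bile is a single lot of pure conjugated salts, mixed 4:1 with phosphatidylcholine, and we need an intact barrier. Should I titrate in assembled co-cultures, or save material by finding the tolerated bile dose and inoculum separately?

Batch variation is the usual complaint about bile, but one lot of pure salts disposes of that.

What bothers me is that the cheaper route measures tolerance in surroundings the cells will never occupy. Living things often give way more easily in a simplified setting. Heartworm larvae grown in culture are paralysed by far less drug than larvae taken from animals, probably because culture leaves them frail.

My simplified settings would be bile without bacteria and bacteria without bile. If those overstate the damage, I will choose too little bile or abandon a usable model. Human duodenal cultures give me a specific reason to suspect this. Under apical hypoxia, either component can wreck the epithelium while the pair leaves it intact. Nobody knows why, the evidence is narrow, and pig cells may differ.

So I will titrate in the assembled system, with dendritic cells and final oxygen conditions from the start. I will cross 0, 2, 4 and 8 mM bile with and without bacteria, reading live/dead staining and Lucifer Yellow permeability. If the protection carries over, combined wells should match hypoxic wells given neither component, even where the single additions fail. Those failures get no veto. I will take the passing combined dose nearest the pig's fasted level.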